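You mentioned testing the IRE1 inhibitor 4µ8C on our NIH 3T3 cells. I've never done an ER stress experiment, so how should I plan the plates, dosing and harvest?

I'd start by testing whether 4µ8C blocks tunicamycin-induced Xbp1 splicing, the most direct readout of IRE1 RNase activity.

- Seed about 150,000 to 200,000 cells per well in six-well plates, aiming for 60 to 70% confluence the next day. Crowding or spent medium can raise background stress.
- Wait at least 24 hours before dosing. In some fast-spreading cells, replating alone triggers Xbp1 splicing for hours after they attach. NIH 3T3 may or may not do this, so if your vehicle well shows clear splicing, compare it with a subconfluent well left undisturbed for two days.
- Include vehicle, 4µ8C alone at 30 µM, tunicamycin alone, and tunicamycin with 3, 10 or 30 µM 4µ8C. That fills one plate, which you should repeat on three separate days.
- Make DMSO stocks of 30 mM 4µ8C and 2 mg/ml tunicamycin, and freeze aliquots. Match DMSO across wells at about 0.2%, and handle tunicamycin carefully because it is highly toxic.
- Pretreat with 4µ8C for one hour, then add tunicamycin to 2 µg/ml without removing the inhibitor.
- After four hours, rinse with cold PBS and add RNA lysis buffer directly. Lysates keep at −80 °C.

Run RT-PCR with mouse primers flanking the 26-nucleotide intron and resolve the products on 3% agarose. Tunicamycin should produce the smaller, spliced band, and 4µ8C should progressively suppress it. Check Chop by qPCR too, as it should still rise, showing that the cells remain stressed.

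If induction is weak, try 300 nM thapsigargin for two to four hours. If inhibition is weak, try fresh 4µ8C at 50 to 60 µM. For XBP1s protein, harvest parallel wells at six to eight hours.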